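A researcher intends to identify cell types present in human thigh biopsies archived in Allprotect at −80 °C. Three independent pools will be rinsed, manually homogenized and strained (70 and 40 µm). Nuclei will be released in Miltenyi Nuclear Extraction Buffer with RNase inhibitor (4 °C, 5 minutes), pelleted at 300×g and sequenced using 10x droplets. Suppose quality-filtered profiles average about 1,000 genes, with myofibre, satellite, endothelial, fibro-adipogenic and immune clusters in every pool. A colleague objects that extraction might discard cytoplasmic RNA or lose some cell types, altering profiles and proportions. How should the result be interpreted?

Single-nucleus sequencing captures the nascent and other nuclear transcripts that remain after the plasma membrane is lysed. Most cytoplasmic RNA is discarded by design, so nuclei generally yield fewer genes than whole cells, but their transcripts still reflect cell identity. The method suits archived muscle because frozen tissue yields few intact cells, and multinucleated myofibres are too large for droplets in any case.

Could extraction losses change the answer here? They would have to erase the markers that distinguish cell types or remove the populations being reported. About 1,000 genes per nucleus is ordinarily enough to separate broad lineages, and the expected major populations, including the relatively scarce satellite cells, appear in all three independent pools. Losing cytoplasmic RNA or recovering some nuclei less efficiently would not create those distinct, reproducible identities. Such losses can shift relative counts and expression levels, but the researcher is asking which cell types are present, and that does not require unbiased proportions or whole-cell expression profiles.

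The result should therefore be read as a successful identification. The biopsies contain myofibres, satellite cells, endothelial cells, fibro-adipogenic progenitors and immune cells, and this preparation recovers identifiable nuclei from all five after storage in Allprotect. The researcher can report them as the major populations detected, with the marker genes supporting each assignment.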